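How can an excellent sequencing library miss a virus? I've been reading about mosquito cells that carry a densovirus yet yield virtually no viral small RNAs, while another infected stock yields plenty. The method sees only what the host chops up, and the stocks probably differ in that.

What I take from it is that detection can hinge on an additional step, which may occur in one sample and fail in the next.

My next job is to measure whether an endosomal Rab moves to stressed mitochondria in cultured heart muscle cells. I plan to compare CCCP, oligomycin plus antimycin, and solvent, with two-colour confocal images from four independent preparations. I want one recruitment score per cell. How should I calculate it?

If I chose overlap, my additional step would be the Rab entering mitochondrial pixels. An endosome parked alongside would be as invisible as the unprocessed virus, and my drugs might differ as the stocks do. Ral GTPases tend to form adjacent puncta after CCCP but rings after oligomycin plus antimycin. I don't know that my Rab does, but if so I would mistake a difference in arrangement for a difference in amount.

I'll start with line profiles across mitochondria under each treatment. Coinciding peaks throughout would let me use overlap. Any offset means measuring proximity in all three groups, with no surrounding background ring, since adjacent protein would inflate the denominator and could reverse the effect. I'll measure each punctum's distance to its nearest mitochondrion and, because these cells are so crowded, compare it with distances for puncta scattered randomly within the same region.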